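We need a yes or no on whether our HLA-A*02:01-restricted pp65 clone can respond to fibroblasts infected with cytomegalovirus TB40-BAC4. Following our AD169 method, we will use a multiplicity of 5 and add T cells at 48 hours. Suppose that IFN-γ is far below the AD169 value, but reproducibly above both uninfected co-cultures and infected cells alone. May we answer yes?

Your method comes from a standard strain, and standard strains can have private advantages that inflate expectations for their relatives. AD169's is probably its rich supply of pp65. With TB40-BAC4 on your schedule, recognition can disappear altogether, even though US2, US3 and US6 are absent and even after IFN-γ pretreatment. Outcomes differ from lab to lab, so a negative result would call for checks of timing, dose and effectors.

To mislead you, though, that difference must either erase the response or be read as a measure of the clone's quality. You are supposing a reproducible positive and asking only whether it exists. Scarcer antigen may well shrink your signal, but cannot create one above those controls. Run the assay as planned, and on that result report that the clone responds to TB40-BAC4-infected fibroblasts under your conditions.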